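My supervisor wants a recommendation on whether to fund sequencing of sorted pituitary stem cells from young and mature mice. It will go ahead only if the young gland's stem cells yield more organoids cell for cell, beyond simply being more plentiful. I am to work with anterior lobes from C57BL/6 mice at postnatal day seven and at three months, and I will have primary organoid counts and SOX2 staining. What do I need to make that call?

The standard approach is to put both ages in complete adult medium, and its flaw is that identical medium affects them unequally. It cuts primary yield from day-seven cells with no detectable change for adults. If I then divided a shrunken age ratio by the difference in stem cell frequency, I might see little left and cancel a worthwhile project.

So the medium comes first. Alongside complete medium, I will make a reduced version from our supplemented serum-free base, adding RSPO1 to 200 ng/ml, EGF to 50 ng/ml, SB202190 to 10 µM and cholera toxin to 100 ng/ml. All four must stay, as dropping any one from the complete recipe nearly eliminates neonatal formation. FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide stay out.

Next I need at least three independent preparations at each age, each shared between the two media. I will reserve some of every starting suspension to measure its SOX2-positive fraction. Each 30 µl drop of 70% Matrigel will get 10,000 cells, with 10 µM Y-27632 at seeding. That setup is merely serviceable, and matching it throughout is what matters. On a single day before passage, I will count organoids measuring 100 µm or more.

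Then I calculate organoids divided by cells seeded, and divide again by the SOX2-positive fraction for yield per stem cell. In reduced medium I expect the pups to lead about fortyfold on the first measure. With stem cells three to four times as common, that leaves around tenfold on the second.

My memo will show both media and note that the reduced recipe was tuned for neonates. Whether some other medium would lift adult yield and narrow the gap is unsettled. I will recommend sequencing if the advantage per stem cell in reduced medium clearly exceeds the scatter between preparations.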